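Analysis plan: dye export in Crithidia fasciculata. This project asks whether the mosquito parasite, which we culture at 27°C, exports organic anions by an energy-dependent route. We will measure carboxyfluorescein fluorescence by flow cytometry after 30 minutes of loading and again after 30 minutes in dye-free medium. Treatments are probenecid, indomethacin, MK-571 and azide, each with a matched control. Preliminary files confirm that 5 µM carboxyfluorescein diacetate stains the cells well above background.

Every treatment will be piloted at both 37°C and 27°C, and no negative conclusion will rest on 27°C alone. In the related Trypanosoma cruzi, inhibition that is faint at growth temperature can be several times more evident at 37°C, probably because controls clear dye faster. This may not carry over to Crithidia, which may also tolerate heat poorly. The warm arm will count for detection only where viability is preserved, and the cool arm will describe transport at insect temperature.

Because underdosing also conceals inhibition, titrations will centre on 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571 in RPMI. Azide samples will receive 40 mM for 60 minutes before loading and will remain, like their controls, in glucose-free PBS.

The primary outcome is the percentage of cells above the same-temperature control's 95th percentile, minus that control's percentage. Secondary outcomes are the treated-to-control and post-loading-to-post-efflux ratios of median fluorescence. Post-loading aliquots will distinguish altered uptake from blocked export. Positive findings will be described only as ABCC-like activity.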